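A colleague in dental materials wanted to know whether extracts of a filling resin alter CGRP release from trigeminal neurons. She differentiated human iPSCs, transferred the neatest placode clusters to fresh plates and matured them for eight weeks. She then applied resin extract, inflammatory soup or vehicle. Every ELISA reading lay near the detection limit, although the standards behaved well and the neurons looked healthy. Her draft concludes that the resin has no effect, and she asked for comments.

The conclusion is premature, because these cultures did not respond to inflammatory soup either. The likeliest cause is the transfer of clusters alone. Their flat neighbors appear to hold developing neurons in a peptidergic state, and without them the neurons can look healthy while losing CGRP. A more sensitive ELISA would not repair that.

She should repeat the differentiation and, near day 15, take every cell in the dish into a gentle Accutase dissociation. The suspension goes onto Matrigel at 200,000 total cells/cm², in medium supplemented with N2, vitamin A-free B27, 2 µM forskolin, 20 ng/mL BDNF and 0.2 mM ascorbic acid.

This preparation has had little replication, so she should validate it at day 55 or later before testing resin. Most neurons should stain for CGRP, and 24 hours of soup should raise release severalfold over vehicle. Four hours of 80 mM KCl provides a positive control. Forskolin must be equal throughout. Any resin effect should then be described as a response of mixed cultures, since the supporting cells are exposed too.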